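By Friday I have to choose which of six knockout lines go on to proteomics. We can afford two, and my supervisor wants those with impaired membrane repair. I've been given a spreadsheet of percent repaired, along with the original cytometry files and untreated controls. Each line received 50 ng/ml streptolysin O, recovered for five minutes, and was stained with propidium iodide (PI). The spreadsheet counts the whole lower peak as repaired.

My shortlist could miss partial defects, because slightly leaky cells can sit within a right-shifted lower peak. I'll recount everything above the live no-toxin peak's 99th percentile as incompletely resealed, checking each line's baseline. Regating cannot reveal slow cells that already caught up, though. Before choosing, I'll rerun 50–300 ng/ml with one to two minutes of repair, staining after chilling, and rank lines where wild type starts failing. This approach hasn't held up uniformly elsewhere, so I'll verify my picks by imaging attached cells.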